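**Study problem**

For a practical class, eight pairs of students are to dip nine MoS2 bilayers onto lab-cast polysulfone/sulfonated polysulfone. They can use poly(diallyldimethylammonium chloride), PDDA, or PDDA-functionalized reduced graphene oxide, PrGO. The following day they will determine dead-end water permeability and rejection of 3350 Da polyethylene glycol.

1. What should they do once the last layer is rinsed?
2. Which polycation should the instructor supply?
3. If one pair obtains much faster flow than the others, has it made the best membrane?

**Answer 1.** Dry the membranes at 60 °C for 10 minutes before putting them in water, without letting the supports dehydrate fully. Storing them wet straight away seems gentler, but never-dried coatings of this kind can partly separate and float off as a thin film, with either polycation. The short drying largely prevents this.

**Answer 2.** The instructor should supply PrGO. Drying reduces permeability by about one fifth with PrGO and about two fifths with PDDA. PrGO also swells less and has the lower molecular weight cutoff. Its weaker rejection of cationic dye at high salt does not affect this exercise.

**Answer 3.** Flow alone cannot show that, because a membrane that has lost some coating also passes water quickly. Every pair should look for detached film on immersion, precompress at 60 psi, and measure permeability at 40 psi against bare support that had the same drying. They should then test 300 mg/L polyethylene glycol. Credit the fast membrane as best only if it has shed no film and its rejection matches or exceeds the others.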